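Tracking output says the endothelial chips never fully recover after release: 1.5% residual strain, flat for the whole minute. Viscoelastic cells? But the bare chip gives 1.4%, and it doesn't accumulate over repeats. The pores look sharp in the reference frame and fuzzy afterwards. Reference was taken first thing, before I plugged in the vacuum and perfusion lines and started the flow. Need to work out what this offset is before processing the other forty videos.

The offset almost certainly comes from my reference frame. The bare chip shows virtually the same value, so it isn't cell viscoelasticity, and a flat offset that never accumulates argues against PDMS creep. The change in sharpness says the membrane moved relative to the focal plane after I took the reference.

Most likely, starting perfusion created a pressure difference that bowed the membrane, giving defocus and possibly some real static strain. Alternatively, plugging in the lines shifted or tilted the chip, and the defocus is biasing the tracking. Less likely, the vacuum line isn't venting fully.

The quickest test is to reprocess one endothelial video and the bare chip against a resting frame from the same recording, ideally before the first stretch. If the residual falls to noise, the chips are recovering. Using a frame after stretching would zero the offset by definition, so in that case I also need a bench check.

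For that, I'll image a bare chip without ever stretching it: disconnected, with vacuum attached, with perfusion attached, and with flow on, taking a frame before and after refocusing each time. If refocusing removes the offset, it's optical. If it follows the flow, and the membrane centre focuses at a different height from its edges, it's bowing, and I should level the reservoirs and match the outlet resistances. If it disappears on opening the vacuum ports to air, I need to fix the venting.

For the other forty, I'll use the median of each video's own resting frames as the reference, taking settled troughs where there's no lead-in, and report cyclic strain relative to the perfused baseline. I won't simply subtract 1.4%, since the offset may vary with each mounting. I'll also flag videos where blur makes the tracking unreliable, and report any real static strain separately.

From now on, I'll connect everything, let the flow settle, refocus, and record five seconds at rest before stretching.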